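How much can I trust something because it looks intact? I have been reading about plant chromosomes that appear repaired in the first division of meiosis and then fragment in the second. Attachment to their sister copies probably holds the broken pieces in place until the sisters part.

Then there are ageing mutant flies whose flight-muscle nerves keep their branches, or even extend them, while the synapses decay. A membrane stain makes them look well, because it cannot tell a sound terminal from a failing one. Both methods record form and leave performance untested.

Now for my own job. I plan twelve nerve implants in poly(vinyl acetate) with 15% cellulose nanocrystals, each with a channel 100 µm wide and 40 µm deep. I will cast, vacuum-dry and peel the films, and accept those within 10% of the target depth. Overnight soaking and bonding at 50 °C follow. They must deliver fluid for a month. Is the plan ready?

My acceptance test also records form, and does so before any load is applied. A test like that cannot reject parts whose weakness appears only later. The peeled groove is my first-division chromosome, and fluid delivery is my synapse. I could pass all twelve and implant devices that barely flow. The biology only warns me where to look, but this composite is known to keep just 25–50% of its cast depth through sealing.

I need to revise the plan. Each dried film will stay on its mold for an hour of pressing at 90 °C, and the covers will be pressed too. I will section bonded spares and push air through each submerged device, requiring bubbles only at the outlets. Since even pressed 100 µm channels collapse in the body, I will redraw mine at 50 µm, a width that keeps working, though the evidence is slim.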